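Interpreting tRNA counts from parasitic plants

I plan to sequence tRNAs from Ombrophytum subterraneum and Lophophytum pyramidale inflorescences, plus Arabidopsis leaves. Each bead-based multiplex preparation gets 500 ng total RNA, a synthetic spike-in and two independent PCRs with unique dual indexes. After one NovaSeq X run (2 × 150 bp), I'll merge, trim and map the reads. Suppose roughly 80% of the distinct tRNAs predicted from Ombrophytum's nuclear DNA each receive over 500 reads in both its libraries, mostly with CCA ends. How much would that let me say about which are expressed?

The first thing I'd ask is whether those reads could belong to another sample. Index hopping occurs on patterned flow cells, but with unique dual indexes a single hop creates an invalid pair that is discarded. Double misassignment is far too rare to plausibly put over 500 reads on most of your predicted tRNAs in both libraries. Contamination before PCR would be shared by the two libraries, but it would have to be substantial and supply matching sequences across most of the set. You can gauge it from Arabidopsis-specific reads, such as abundant leaf plastid tRNAs, in the Ombrophytum data.

Genomic DNA is another conceivable source, but your CCA ends argue strongly against it. Plant nuclear tRNA genes generally do not encode that CCA, so finding it at the expected position indicates transcription and 3′ processing.

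Mapping sets a narrower limit. Identical gene copies cannot be distinguished, and modification-induced errors or truncated reads can blur very close variants. Counting distinct tRNAs already deals with identical copies, and grouping any variants that lack distinguishing reads is unlikely to overturn such broad detection.

You could therefore conclude that roughly 80% of the predicted distinct nuclear tRNAs are expressed and end-processed in the sampled Ombrophytum inflorescence, and name them at the sequence or close-family level. That would not show that every locus encoding them is active, or that the tRNAs are charged. Nor would the remaining 20% necessarily be silent, because low abundance and modifications that block reverse transcription can keep an expressed tRNA below your threshold.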